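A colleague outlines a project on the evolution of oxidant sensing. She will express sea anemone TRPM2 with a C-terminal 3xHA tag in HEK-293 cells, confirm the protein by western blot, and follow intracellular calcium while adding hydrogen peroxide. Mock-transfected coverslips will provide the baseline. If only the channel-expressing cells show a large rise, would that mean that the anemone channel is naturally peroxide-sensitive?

The customary reading credits any response above mock to the native channel, but a mock control cannot separate the channel from its tag. Sea anemone TRPM2 with 3xHA gains an H2O2 response that the untagged channel lacks. The proposed rise is therefore an expected artifact, however good the blot looks.

Human TRPM2 goes the other way in these cells. With the same C-terminal tag it reaches the surface, yet loses nearly all its peroxide response and yields small ADP-ribose currents. Ending the protein after one HA copy largely restores its function. Shortening the anemone tag reduces the acquired response, which is no guarantee of removing it.

She should add an untagged construct and one with a stop immediately after the first HA. She should transfect these beside the triple-tagged and mock groups, compare Fura-2 responses to 10 mM H2O2, and compare current densities at equal ADP-ribose and pipette calcium. The currents will show whether a peroxide-insensitive construct is nevertheless a working channel.

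I recommend basing the evolutionary claim on the untagged protein.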